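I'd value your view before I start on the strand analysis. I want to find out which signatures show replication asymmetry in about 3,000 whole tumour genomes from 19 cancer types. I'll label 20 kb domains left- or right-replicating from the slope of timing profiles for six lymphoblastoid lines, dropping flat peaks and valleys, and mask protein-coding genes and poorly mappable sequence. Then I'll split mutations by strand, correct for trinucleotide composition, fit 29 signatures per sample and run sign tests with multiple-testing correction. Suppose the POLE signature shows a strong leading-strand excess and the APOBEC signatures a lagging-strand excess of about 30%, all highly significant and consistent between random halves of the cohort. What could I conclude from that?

I'll follow a mutation from the fork to the final count. It begins as a polymerase error or a deaminated cytosine on one strand. Many such lesions are repaired and disappear, so I see only the survivors. Sequencing then loses the original strand, which I recover from the mutated base's orientation and the local fork direction.

That assignment is where I could put it in the wrong column. Lymphoblastoid timing is an indirect guide to a tumour's forks, and even a well-labelled domain is sometimes replicated backwards. But such errors mix the columns and shrink asymmetry. Reversing the result would require the map to be wrong more often than right, which is implausible given that much replication timing is shared between tissues and the ambiguous peaks and valleys are dropped. Random halves share the map and cannot validate it, but POLE offers a biological check, since polymerase epsilon makes the leading strand and its signature lands there.

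Next, my mutation may be discarded by the masks, which limits the conclusion to the retained territory. If it stays, could transcription or base composition give it a false strand preference? Masking protein-coding genes removes most strong transcription, and trinucleotide correction handles unequal targets. The remaining non-coding transcription is very unlikely to produce a 30% excess.

Finally, fitting could hand the mutation to the wrong signature. That matters for faint, similar signatures, but POLE and APOBEC have distinctive contexts and often large counts, so modest leakage would not create these opposite biases.

I would conclude that both asymmetries are real. POLE mutagenesis is associated with leading-strand synthesis, and APOBEC mutagenesis favours the lagging-strand template, consistent with its exposure as single-stranded DNA. Another map might change the magnitudes but should preserve the directions, and the 30% probably understates the bias at individual forks.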